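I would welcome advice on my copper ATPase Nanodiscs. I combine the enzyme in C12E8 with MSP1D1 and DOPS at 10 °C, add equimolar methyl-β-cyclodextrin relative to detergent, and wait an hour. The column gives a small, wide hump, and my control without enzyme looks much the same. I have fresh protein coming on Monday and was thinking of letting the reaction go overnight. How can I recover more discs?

Raise the temperature and shorten the reaction. DOPS is fluid at 10 °C, yet cyclodextrin produces sparse, uneven discs in the cold, likely because detergent disappears before lipids can redistribute. Do not rely on an overnight wait. Before Monday, repeat your control with 5 minutes of prewarming at 30 °C, the same cyclodextrin dose mixed in at once, and 10–15 minutes at that temperature before cooling. Look for a taller, sharper peak. The benefit is less certain for loaded discs, so try a little ATPase next and verify that its turnover survives.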